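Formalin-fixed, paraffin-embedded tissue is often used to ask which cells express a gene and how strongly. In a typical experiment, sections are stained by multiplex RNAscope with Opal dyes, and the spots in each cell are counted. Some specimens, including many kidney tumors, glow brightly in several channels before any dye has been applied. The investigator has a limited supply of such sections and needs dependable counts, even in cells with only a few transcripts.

Reduce this autofluorescence with an alkaline peroxide photobleach placed after AMP3 and before the first HRP reagent. Timing matters most. Bleaching during pretreatment impairs staining, probably because alkali degrades RNA before probes bind, so expressing cells may appear negative. Bleaching after detection endangers the dyes. Between these stages, the assembled amplification trees survive well enough to yield countable spots.

Perform normal pretreatment, including the kit's separate peroxide block. Hybridize, apply AMP1 through AMP3, and rinse in PBS. Lay the slides in a clear dish of fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS on a white lightbox for 30 minutes. Rinse thoroughly in sterile deionized water, then wash buffer, because residues could impair HRP. Develop each channel normally.

The evidence for this order is qualitative, and some signal may still be lost. First compare bleached and unbleached adjacent sections at identical imaging settings. Background should drop, PPIB or POLR2A counts should hold, and dapB should remain blank. Shorten the treatment if counts decline, and omit it where spots are already clear.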